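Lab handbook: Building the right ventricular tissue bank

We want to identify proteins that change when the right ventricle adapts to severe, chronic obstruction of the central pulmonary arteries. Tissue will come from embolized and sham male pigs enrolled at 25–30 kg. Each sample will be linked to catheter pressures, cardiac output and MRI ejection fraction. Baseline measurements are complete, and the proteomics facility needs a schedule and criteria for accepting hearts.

A protein list obtained after routine clot or bead embolization would probably describe mild loading under a severe label. Clot lyses, while beads and short threads miss the central arteries.

1. Embolize under anesthesia with only sterile size 0 silk, cut to 15 cm, since long strands stay lodged proximally. Flush 15–30 per session individually with saline.
2. Book three weekly sessions, ordered left, right, left. Leave the right cranial lobe open to carry redirected blood.
3. Limit acute overload by stopping once mean pulmonary pressure passes 40, 45 and 50 mmHg, respectively. Stop earlier for declining output, mean systemic pressure below 60 mmHg or total occlusion. Budget for deaths nonetheless.
4. Harvest four weeks after session three. First verify central plugs and pressure near 50 mmHg on room air at normocapnia, because every comparison depends on that load. Shams should read about 20–24 mmHg.
5. Label the hearts as compensated, since overt failure and fibrosis are not expected. Silk inflammation may also influence protein findings.

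Experience with this model is limited, so verify the first animals before booking proteomics.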